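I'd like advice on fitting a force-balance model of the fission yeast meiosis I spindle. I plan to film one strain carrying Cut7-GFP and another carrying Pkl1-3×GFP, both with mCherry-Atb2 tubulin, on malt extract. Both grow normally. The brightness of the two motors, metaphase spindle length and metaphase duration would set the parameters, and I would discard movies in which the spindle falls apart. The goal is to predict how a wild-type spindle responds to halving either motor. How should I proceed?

Your prediction depends most on whether the inputs describe a wild-type spindle. In fission yeast, Pkl1-3×GFP makes the meiosis I metaphase spindle shorter and keeps it in metaphase longer, although growth, spore counts and mitotic spindle dynamics seem fine. Your fit would absorb both changes as normal motor properties. With Cut7-GFP, roughly a tenth of meiosis I spindles collapse while length dynamics are otherwise normal, so discarding those movies would hide a defect of the strain.

1. **Add a strain with neither motor tagged.** Give it the same mCherry-Atb2 marker and malt-extract medium.
2. **Film about 20 zygotes per strain.** Work at 25°C, with one stack per minute over 180–240 minutes.
3. **Split each length trace into phases.** Compare length and duration against the control for assembly, the metaphase plateau and anaphase elongation.
4. **Count collapses and microtubule protrusions.** Score about 100 zygotes per strain, since 20 can miss a one-in-ten event. Include neighboring mitotic cells to distinguish effects of the medium from those of meiosis. If the control looks abnormal too, examine the medium, the marker and whether the feature is ordinary in meiosis.
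5. **Measure brightness only in matching phases.** For Pkl1-3×GFP, assembly looks normal, so use one minute before the plateau. On sum projections, divide background-subtracted integrated GFP by the corresponding tubulin signal. Even then, the untagged motor's level could differ, so let that parameter vary and see how far the prediction moves.
6. **If the model needs metaphase Pkl1 levels, try another tag.** Take it through steps 2–4 before using its numbers.

Fit metaphase length and duration to the strain with untagged motors, admit fluorescence only from phases that agree with it, and then simulate halving each motor.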